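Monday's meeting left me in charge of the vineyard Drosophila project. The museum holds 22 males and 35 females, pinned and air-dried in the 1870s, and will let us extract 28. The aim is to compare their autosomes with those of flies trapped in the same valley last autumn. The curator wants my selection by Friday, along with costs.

I should take all 22 males, add six females, and reserve far more extra sequencing per female. Choosing the plumpest flies would buy more original tissue but quite possibly worse DNA, perhaps because they rotted longer before drying. A male of about 1 mg can still deliver a good genome after 150 years.

Given their age, I will use the pessimistic planning rate of one half weak for females, with one tenth for males. My selection predicts 6 × 0.5 + 22 × 0.1, or about five weak libraries, three of them female. Taking 28 females would predict fourteen.

I cannot promise those numbers, because the pattern has little evidence behind it and not every lab sees it. A shallow first pass will let me compare fragment lengths, mapping and duplicates between sexes collected together, and move money if needed.

Finished genomes short of 10× depth or 80% breadth get more reads unless their libraries are exhausted. Finally, I will verify sex from relative X depth and see whether female autosomes really fared worse.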